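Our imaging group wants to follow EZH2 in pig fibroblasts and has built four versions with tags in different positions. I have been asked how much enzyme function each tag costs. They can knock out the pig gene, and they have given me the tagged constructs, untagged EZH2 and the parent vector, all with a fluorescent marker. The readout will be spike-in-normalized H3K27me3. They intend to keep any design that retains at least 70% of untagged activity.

Each reading will combine methylation by the introduced EZH2 with methylation by the cells' own EZH1. That second contribution need not be constant. EZH1 protein can increase when EZH2 is lost, perhaps by occupying vacant PRC2 subunits, and decrease when either working or inactive EZH2 comes back. Parent-vector cells could thus have help that my tagged lines lack. Using them as zero would exaggerate the cost of a tag and might sink a design near the cutoff.

I need a zero in which EZH2 fills the complex but does no chemistry, so this is my order of work.

1. I will align pig and human EZH2 and make the catalytically dead equivalent of human Y731F.
2. I will deliver guide and construct together to bulk cultures, running dead, untagged, tagged and parent-vector arms alongside a control guide.
3. I will sort for similar, near-endogenous expression around day 7 and collect around day 14.
4. I will test every protein, dead included, by western and co-immunoprecipitation, and probe each arm for EZH1. The rescues should agree on EZH1, and untagged rescue should restore control-guide methylation.
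5. I will total the normalized signal over one unchanging list of targets. For each independent replicate, retained activity will be 100 × (tagged − dead)/(untagged − dead).
6. I will put the parent vector through the same equation and list it separately.

A tag could destabilize EZH2 or block assembly, leaving EZH1 elevated and giving a misleadingly respectable score. I would flag that design and compare it with parent vector. A tag could also obstruct nucleosome contact, so a low score would not prove damage to the active site.

The basis for all this is slim, correlative and from human cells. Step 6 and the EZH1 blot are my check on pig fibroblasts. Should the two baselines overlap, I can use either.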